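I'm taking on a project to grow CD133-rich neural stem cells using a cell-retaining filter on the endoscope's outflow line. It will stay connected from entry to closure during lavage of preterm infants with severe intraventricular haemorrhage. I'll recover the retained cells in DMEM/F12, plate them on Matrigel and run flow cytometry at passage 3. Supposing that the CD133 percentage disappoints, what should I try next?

A collector left in place throughout adds together the original contents of a space and everything rinsed out afterwards. Concentrating that mixture doesn't improve its proportions. If my target cells have gathered in the standing fluid and leave early, the rest of the run may mainly add others.

With conventional pelleting, the limited evidence is that initial cerebrospinal fluid gives roughly 60% CD133-positive cultures, and lavage about a quarter. Early departure of shed cells is the probable reason, though it hasn't been tested. I don't know how a filter changes things, but I suspect that litres of Ringer's outflow would pull my percentage down. I could then spend weeks blaming pore size for a problem in what I had loaded.

My next move would be to grow the undiluted first draw on its own. I'd ask the surgeon to collect it upstream of the filter, in a 50 mL syringe with minimal suction, before any Ringer's enters. I'd spin it at 370 × g for 10 minutes and plate it, growing the filtered lavage separately as a backup. Filtering part of the first draw through a fresh unit should show, at passage 3, whether the filter itself costs purity. Either way, lavage cells would stay out of my main culture.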